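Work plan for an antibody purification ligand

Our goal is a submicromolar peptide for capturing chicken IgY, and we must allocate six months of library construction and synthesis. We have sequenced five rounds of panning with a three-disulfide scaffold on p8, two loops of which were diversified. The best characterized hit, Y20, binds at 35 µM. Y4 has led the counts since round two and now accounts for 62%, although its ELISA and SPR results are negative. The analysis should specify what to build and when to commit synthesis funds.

Reserve a maturation track for Y4 as well as Y20, listing Y4 as a provisional parent with strong enrichment and unconfirmed binding. Every later expense depends on this choice. With hits this weak, multivalent selection can enrich binders below the limits of both assays. Funding only Y20 would assume that the tightest starter improves furthest, which need not be true.

Spend first on testing Y4. Titrate its phage to find a workable signal and challenge it with Y20 peptide. Reduced binding suggests a shared site, but no reduction is inconclusive because Y4 could bind elsewhere.

Next, substitute NNK at each non-cysteine position, one at a time, across the whole scaffold. Pool the variants and sequence before and after about two rounds of panning. With F0 and F1 as an amino acid's starting and final frequencies at a position, calculate (F1−F0)/(1−F0) for increases and (F1−F0)/F0 for decreases. Conservation may reflect contacts or folding, while preferences in loops never diversified point to contacts worth developing. Run the same selection without IgY, and end the track if recovery and preferences are unchanged.

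The first maturation budget covers one fully randomized library per untouched loop, with the two original loops held constant. Use p8, because these binders may still need avidity to survive selection.

Then transfer about ten improved clones to monovalent p3. Release funds for p3 libraries only for clones with ELISA signals above twice background. Randomize their promising secondary loops fully and their original loops with 70:10:10:10 nucleotide mixtures, mutating each residue about half the time. If nothing is detectable, remain on p8 or switch parents.

Finally, fund folded synthetic peptides and SPR for several descendants, since ELISA cannot reliably rank their affinities. Choose the resin ligand from those measurements. How often clones like Y4 succeed is unknown, so keep Y20 funded throughout.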